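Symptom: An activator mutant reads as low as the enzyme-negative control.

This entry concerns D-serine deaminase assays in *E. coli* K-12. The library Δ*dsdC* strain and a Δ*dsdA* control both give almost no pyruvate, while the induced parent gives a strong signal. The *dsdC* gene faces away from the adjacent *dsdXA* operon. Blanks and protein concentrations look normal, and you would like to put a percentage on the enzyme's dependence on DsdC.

Check the endpoints of the Δ*dsdC* deletion before calculating anything. A library deletion can run past its intended gene, and losing the operon's promoter would flatten the signal just as losing an essential activator would. Repeating the assay cannot separate these explanations.

Diagnosis: Retrieve the primers used to make the mutant and search the parent genome for their homology arms. Treat everything between the arms as lost. Without primer records, sequence outward from each end of the cassette. View the lost stretch against an up-to-date annotation, checking both strands for reading frames, promoters, ribosome binding sites and regulator binding sites. Overlaps are of unknown frequency, so your strain may prove sound.

Remedy: If the stretch includes part of *dsdXA* or its controls, record the existing result as a combined disruption and say that it does not quantify regulation. Flipping out the marker will not return the lost bases. Remake the mutant by removing only internal *dsdC* sequence, leave the region between the genes alone, and confirm both joins by sequencing. If you cannot tell where the control sites end, start one deletion immediately after the start codon and a second farther in. Similar activities support a regulatory explanation. Different activities point to a local DNA effect or leftover DsdC function.

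Remeasurement: Run the rebuilt strains, the parent and Δ*dsdA* together. Include mutants of co-regulated genes to see what they contribute, plus an unrelated mutant with the same cassette as a marker control. Divide the activity difference between parent and rebuilt mutant by the difference between parent and Δ*dsdA*, and multiply by 100. This presumes that other enzymes produce equal pyruvate in every strain. If that is doubtful, obtain the rebuilt mutant's own background from a *dsdC dsdA* double mutant.

Confirmation: Introduce a plasmid carrying only *dsdC*. Activity should return in a clean mutant, but the plasmid cannot mend a damaged operon. This expectation and the formula rest on standard genetic logic.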